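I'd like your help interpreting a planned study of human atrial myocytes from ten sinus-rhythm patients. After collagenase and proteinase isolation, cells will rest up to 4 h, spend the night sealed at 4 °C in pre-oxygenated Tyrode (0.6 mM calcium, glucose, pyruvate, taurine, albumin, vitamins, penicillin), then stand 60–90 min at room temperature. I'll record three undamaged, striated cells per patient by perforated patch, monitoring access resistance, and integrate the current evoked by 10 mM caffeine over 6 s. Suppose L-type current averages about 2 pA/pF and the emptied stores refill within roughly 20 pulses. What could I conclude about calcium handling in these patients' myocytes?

Caffeine opens ryanodine receptors and empties the sarcoplasmic reticulum. The sodium–calcium exchanger then extrudes most of that calcium, moving one net charge inward per ion, so the current integral estimates store content. Refilling during subsequent pulses requires both L-type calcium entry and uptake by SERCA, and perforated patch retains the cytosolic components that regulate them.

Could a night at 4 °C determine what you see? Cold slows the ion pumps, so cells can gain sodium and calcium, but it also greatly slows metabolism and protein degradation, and the low external calcium limits loading. An hour or more at room temperature with fuel available gives the pumps time to restore the gradients. Emptying the stores and reloading them under voltage clamp also largely erases whatever load they held overnight.

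To overturn the interpretation, storage would have to leave lasting damage in the striated cells you select. That should appear as very small currents or stores that refill poorly. Instead, 2 pA/pF is within the usual range for freshly isolated human atrial myocytes under similar conditions, and refilling over roughly 20 pulses is ordinary behaviour. Storage injury is an unlikely way to produce both results.

You could conclude that these patients' myocytes have **functional L-type calcium entry and a sarcoplasmic reticulum that releases and reaccumulates calcium**, at levels consistent with ordinary sinus-rhythm cells. That conclusion does not require each value to be identical to what it would have been the day before.

Report the current density, the refilling curve and the store content, using roughly 10 amol of calcium per pC of exchanger charge and normalising to capacitance. Describe the recordings as next-day measurements, and average the three cells from each patient so that your sample size is ten.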